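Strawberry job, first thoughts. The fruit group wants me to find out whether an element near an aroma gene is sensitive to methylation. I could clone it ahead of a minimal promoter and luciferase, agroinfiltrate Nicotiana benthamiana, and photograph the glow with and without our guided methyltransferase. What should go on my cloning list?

I should build targeted dCas9-TET1cd alongside the methyltransferase. In these leaves, removing methylation can markedly dim a reporter that shows no noticeable gain with a methyltransferase, so matching photographs wouldn't prove indifference. That's known for one methylation-activated Arabidopsis element, and I'll treat the strawberry DNA's starting methylation as unknown. Guide choice can make or break the response, and I need to distinguish catalysis from mere binding. Onto the list go three separate TET1cd constructs, aimed at the center and each end, plus dead-TET1cd counterparts.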